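A microbiologist naturally assumes that a protein is bonded to the bacterial wall if it withstands salt and detergent but emerges when the wall is digested. Yet trapped or tightly adhering proteins can behave identically.

Likewise, rare glowing cells in an epithelial culture suggest that a reporter has entered the sheet. Side views can reveal them as stray cells perched above it. Both measurements mistake being found together for being joined.

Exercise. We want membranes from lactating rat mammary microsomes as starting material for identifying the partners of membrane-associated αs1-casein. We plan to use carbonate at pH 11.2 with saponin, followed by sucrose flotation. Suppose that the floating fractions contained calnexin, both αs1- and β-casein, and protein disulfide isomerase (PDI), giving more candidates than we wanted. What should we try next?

Solution. Recovery with a membrane is being taken for attachment, which lets bystanders qualify. Luminal proteins correspond to the trapped wall protein and the perched cells. PDI is soluble, so its presence indicates incomplete extraction, and the partner list would include false leads.

Adding DTT and 1 M KCl to the carbonate still leaves residue that can float, perhaps through aggregation or trapping. Instead, open the vesicles while dissociating their casein micelles. Incubate for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Pellet, wash and float, then proceed once PDI and β-casein have gone while calnexin and some αs1-casein remain.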